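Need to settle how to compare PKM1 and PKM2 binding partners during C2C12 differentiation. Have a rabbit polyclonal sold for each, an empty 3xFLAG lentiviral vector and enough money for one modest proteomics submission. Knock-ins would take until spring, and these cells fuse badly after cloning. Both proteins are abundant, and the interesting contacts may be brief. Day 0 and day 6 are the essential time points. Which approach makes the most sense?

I'd put 3xFLAG-PKM1 and 3xFLAG-PKM2 into your lentiviral vector, make uncloned pools and do FLAG IP-MS after mild crosslinking. Pools avoid the fusion problem, crosslinking catches brief contacts, and a shared tag makes the comparison fair. The isoforms differ at only 22 residues, so two polyclonals would confound real differences with differences in affinity, specificity and epitope masking.

Tag the N terminus, transduce low-passage myoblasts at an MOI of about 0.3 and select in bulk, never letting them reach confluence. Aim for expression at or below endogenous PKM. Check this on both days, since promoter output can shift, and confirm normal fusion and myosin heavy chain induction.

Start with 0.5% formaldehyde in PBS for 10 minutes at room temperature, quench with 125 mM glycine, and lyse in RIPA with brief sonication. Use 1 to 2 mg protein with about 20 µl magnetic anti-FLAG beads and elute with 3xFLAG peptide. Pilot 0.1 to 1% formaldehyde by western first, choosing the lowest dose that gives higher molecular weight species with good bait recovery. Heat at 95°C for 20 minutes to reverse the crosslinks, but only to 65°C briefly when you want to see them.

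Submit both baits and empty vector at days 0 and 6 in triplicate, making 18 label-free samples. Each day needs its own control because the background changes enormously with differentiation. If you can only afford twelve, keep both baits in triplicate and compare them directly within each day, accepting that shared partners will be hard to tell from background.

Normalise to recovered bait, and bear in mind that tagged subunits can mix with endogenous PKM, which shifts from PKM2 towards PKM1 during differentiation. Isoform-specific peptides will show the extent of mixing. Use your polyclonals to validate hits once you've tested each against both tagged proteins.

TurboID is the fallback if crosslinking ruins recovery, though abundant cytosolic baits label many bystanders, so it needs an expression-matched cytosolic TurboID control.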